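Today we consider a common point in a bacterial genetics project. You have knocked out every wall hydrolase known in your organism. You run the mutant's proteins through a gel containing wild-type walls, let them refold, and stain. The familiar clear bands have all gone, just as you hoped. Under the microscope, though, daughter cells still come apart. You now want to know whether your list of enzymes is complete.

Think of a fishing net. You can snip it in several places and nothing falls out. Your gel reports only what falls out, so a modest enzyme may cut normal walls and leave no trace.

Give it a net with fewer knots. Take a mutant of your own strain with reduced cross-linking, such as one lacking class A penicillin-binding proteins, and verify that monomers make up more of its muropeptides. Grow it to exponential phase, wash it, autoclave it, and cast the cells at about 0.2% weight per volume. Run supernatants and extracts, and allow three days for renaturation.

Why stay with your own strain? Hydrolases can be particular about wall decorations, and those vary between strains. For a related reason, always cast both untreated and acid-stripped cells. The polymers that obstruct one enzyme are essential to another.

I should add that the evidence rests on one enzyme in one species, and cross-linking is only the likely explanation. Test it with parental cells prepared identically. And remember that an enzyme needing a partner may escape every gel you pour.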